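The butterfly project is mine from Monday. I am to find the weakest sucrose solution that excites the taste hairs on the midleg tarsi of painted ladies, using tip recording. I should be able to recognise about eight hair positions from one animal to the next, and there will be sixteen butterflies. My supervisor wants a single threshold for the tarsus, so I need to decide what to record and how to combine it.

A tip recording collects spikes from whichever neurons in the hair respond to the solution, and that solution is mostly water. My count will therefore include any firing that the water itself evokes.

That contribution can differ between neighbouring hairs. On the galea of commercial buff-tailed bumblebee workers, A-type sensilla 4–6 fire more to water than sensilla 1–3, and in practice sorting does not separate these spikes from those of the main sugar neuron. The pattern is established for that bee's galea, so on a butterfly leg I can neither borrow the numbering nor assume that my eight positions are alike.

My instinct would be to subtract a blank or put position in the model. Either assumes the same background in every stimulus, and in the bee, lactose, xylose and mannose above about 10 mM shut it down. What sucrose does to it is unsettled. Rising osmolarity might suppress a water neuron, or the sugar neuron itself might be firing to water. In both cases, quiet hairs leave me less water firing to mistake for a sucrose response.

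So I will first touch all eight positions with demineralised water in a few butterflies. If they are similarly quiet, I keep them all. Otherwise, I keep the quiet ones and use those in every animal.

For the main series, I will present water and sucrose at 1, 10, 100 and 1,000 mM. Water has to stay, since even my quietest hairs need not be silent. Taking the bee settings as my starting point, I will make 2 s contacts at least 3 min apart, filter at 300–2500 Hz, and count from 0.1 to 1.1 s after the contact artefact. Butterfly will be the random effect in a mixed model.

Monday goes to mapping water responses. The threshold I hand over will be the lowest sucrose concentration that exceeds water at the quiet positions, at post hoc p<0.05.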